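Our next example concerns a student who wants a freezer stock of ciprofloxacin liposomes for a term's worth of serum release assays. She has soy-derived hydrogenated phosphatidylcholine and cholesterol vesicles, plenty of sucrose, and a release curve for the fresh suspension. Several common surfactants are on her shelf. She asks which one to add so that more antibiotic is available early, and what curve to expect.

Choose polysorbate 20 or Brij 30, and test-freeze a little before committing the stock. Polysorbate 80 looks interchangeable, but it clumps the lipid on freezing, sugar notwithstanding. Then expect a jump followed by a slow climb. The surfactant mainly supplies the jump, while the drug left inside crystallizes and escapes about half as fast as before freezing. Read the jump as percent free drug after thawing, R0, and the thirty-minute climb as 100 × (R30 − R0)/(100 − R0). Supporting data are sparse, so run unfrozen and surfactant-free frozen samples alongside.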